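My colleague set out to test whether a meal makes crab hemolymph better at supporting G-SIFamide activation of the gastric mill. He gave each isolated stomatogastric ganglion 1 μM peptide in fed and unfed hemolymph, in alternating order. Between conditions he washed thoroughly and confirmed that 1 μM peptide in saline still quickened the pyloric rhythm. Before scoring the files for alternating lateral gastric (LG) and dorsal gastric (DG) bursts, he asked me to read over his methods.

Only the first peptide-in-hemolymph application from each ganglion belongs in the comparison. That exposure removes most of the gastric mill response to later applications, and hours of washing do not reliably restore it. Alternating the order spreads the loss over both conditions and weakens the contrast.

His recovery check could not detect this. Pyloric acceleration is spared, and 1 μM peptide in saline seldom starts a gastric mill rhythm even in fresh tissue. He can salvage the first applications as two independent groups, then continue as follows.

1. Randomly give each new ganglion one donor type, either fed an hour earlier or unfed for at least 24 hours.
2. Desheathe it and build a petroleum jelly well holding 300–500 μL. Use three exchanges per solution, and match the handling of saline controls, since the well may warm by up to 3°C.
3. Leave it for 30 minutes after severing descending inputs.
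4. Record for 15 minutes in saline and 15 in saline with 1 μM peptide, then superfuse saline for 60–90 minutes. Any 10 μM benchmark needs other ganglia because it also desensitizes.
5. Record for 15 minutes in fresh, chilled hemolymph, then move straight to that hemolymph with freshly added 1 μM peptide for 15 minutes.

His scoring also needs changing, because variable DG timing would make him reject real rhythms. He should use inferior cardiac bursts lasting at least a second, together with pyloric interruptions and coordinated LG, DG, and anterior median activity. Excluding the opening minute, he should rate four 200-second windows as rhythmic, irregular, or nonrhythmic, then compare rhythmic fractions and long burst counts.

His sample size is the number of ganglia. The effect of feeding is less firmly established than the desensitization, so he should report a confidence interval and be prepared for a small difference.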